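Acidification inhibitors are used to ask whether a virus needs acidic compartments inside cells. I've read that one left in throughout can give a normal final yield, although adding it fresh during rapid replication cuts yield sharply. Possibly the cells compensate, or the sudden pH shift does damage. The general point is that a long treatment can look weaker than a new one.

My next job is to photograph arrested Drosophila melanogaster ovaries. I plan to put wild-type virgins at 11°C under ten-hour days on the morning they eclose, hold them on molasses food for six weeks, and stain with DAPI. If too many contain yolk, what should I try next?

I too would be looking only after lengthy exposure, when an effect may have worn off. Cold corresponds to the inhibitor, and yolk to the virus yield. Finding plenty, I might dismiss the strain as unresponsive or extend the wait, when I had probably overshot.

I can't copy the late addition, since chilling older females would be a different experiment. I should move the dissection, though not to the very start. In these flies yolk appears in roughly half within two weeks, is scarcest around week three, and is back in about half by weeks six to nine, still in the cold. Because deep arrest passes and strains differ, I'll score forty females at each of weeks 0, 1, 2, 3, 4, 6 and 9, then take my photographs at the lowest point.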